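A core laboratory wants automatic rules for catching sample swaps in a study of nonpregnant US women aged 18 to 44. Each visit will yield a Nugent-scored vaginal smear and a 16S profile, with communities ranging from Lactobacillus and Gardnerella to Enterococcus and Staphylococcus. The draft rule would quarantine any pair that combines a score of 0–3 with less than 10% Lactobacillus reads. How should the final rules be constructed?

The draft would quarantine correctly labelled samples. To see why, consider that a swap attaches one woman's slide to another's profile. A pairing is therefore evidence of a swap only insofar as it is rarer among true pairs than among random ones.

Scoring arithmetic makes low scores look impossible without lactobacilli, whose absence earns four points. However, true pairs dominated by Enterococcus or Staphylococcus often score 0–3. The Lactobacillus fraction alone thus cannot define a mismatch, and the rule must depend on community type.

Set aside profiles with little Lactobacillus, Gardnerella or BVAB1 (type IV-C), and subdivide them with VALENCIA, separating Enterococcus (C2) from Staphylococcus (C4). Using securely labelled, blindly scored pairs, one per woman, calculate each subtype's fraction scoring 0–3, 4–6 and 7–10. These fractions might support subtype-specific alerts, provided they stand up on later blind readings. Sparse subtypes should get no predicted score.

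Outside IV-C, send clear contradictions, such as a Lactobacillus-dominated profile scoring 9, for review. Let C2 and C4 pairs scoring 0–3 pass unless other evidence suggests a swap.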